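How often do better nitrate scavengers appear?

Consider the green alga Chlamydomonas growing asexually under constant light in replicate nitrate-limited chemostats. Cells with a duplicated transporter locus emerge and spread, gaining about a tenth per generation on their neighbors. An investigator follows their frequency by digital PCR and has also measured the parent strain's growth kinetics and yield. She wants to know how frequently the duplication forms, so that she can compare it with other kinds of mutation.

The steepness of a sweep mainly reflects selection, whereas its timing carries the information about formation rate. A model that gets timing wrong can therefore fit beautifully by adjusting the rate alone.

This happens when Wright–Fisher models are applied to chemostats at a selection coefficient, s, near 0.1. Despite a matched effective population size, expect a sound s alongside a rate roughly three to five times too high, with the truth outside the credible region. Competition assays test only s. The model leaves out start-up, nutrient-dependent growth and overlapping generations, though which matters most is unknown.

The remedy is to model the culture itself. First, give the parent, the variant and other beneficial mutants densities xᵢ and maximum growth rates rᵢ. Set gᵢ = rᵢS/(S + k), dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, for residual nitrate S, incoming nitrate S₀, half-saturation constant k, dilution rate D and yield Y. One generation takes ln(2)/D, and s = ln(2) × (r_variant/r_parent − 1).

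Second, advance from inoculation in brief intervals, sampling divisions, washouts and mutations from Poisson distributions. Number the generations as the investigator did.

Third, generate 10,000–100,000 trajectories under wide log-uniform priors and train a neural posterior estimator, ideally a spline flow. Confirm that independent training sets agree.

Fourth, analyze each culture alone, discarding late fluctuations if they degrade the fit to the first rise. Try different rates and effects for the competing mutants.

Finally, apply both models to synthetic chemostat data with known, similar parameters, noting fold error and how often intervals contain the truth. Publish the chemostat rate, or the Wright–Fisher rate divided by that fold error.

As a labeled stopgap near s = 0.1, divide the Wright–Fisher estimate by four and its lower and upper bounds by five and three. Evidence for these divisors is slim, so other regimes, including algal cultures, need recalibration. Chemostat-derived rates themselves still await direct confirmation.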